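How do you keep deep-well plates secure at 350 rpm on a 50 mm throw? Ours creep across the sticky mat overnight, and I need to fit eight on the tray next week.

Use clamps or deep-well plate holders bolted to the tray. At 350 rpm on a 50 mm orbit, the plates experience about 3.4 g sideways, which is too much to trust to a sticky mat, especially with tall plates. Creep can end with a plate coming off, so stop the overnight runs at that speed until they are restrained.

My first choice would be a clamp that presses down on the lid and locates the base, such as the Enzyscreen Duetz system, or your shaker maker's equivalent. Ask today about delivery or a loan, giving them your tray model and plate height including the cover. Confirm the permitted speed and load too, as some shakers are limited to about 300 rpm at that throw.

If the clamps won't arrive by next week, you have three reasonable options:

- A workshop can make a holder from an aluminium base with close-fitting rails around each plate and a rubber-lined bar across each row. Use M5 or M6 bolts with locking nuts, fix it through the tray's mounting holes, and keep the bars clear of the well vents.
- A borrowed 3 mm orbit plate shaker with proper holders, at around 900 to 1,000 rpm, works well for 96-well blocks. Compare growth first, since mixing will differ.
- Dropping to 200 rpm cuts the force to a third, which a mat may hold if rated for it. Wash it with mild soapy water, air-dry it and do a supervised trial. Oxygen transfer will fall substantially, so reduce the fill and keep this for undemanding cultures.

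Arrange the eight plates symmetrically around the tray centre, with equal-height plates under any shared bar. Before the real experiment, fill all eight with your working volume of dyed water, mark their positions and increase speed gradually. Check for movement, loose fasteners and dye on the seals after 30 minutes, then again after a night's shaking.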